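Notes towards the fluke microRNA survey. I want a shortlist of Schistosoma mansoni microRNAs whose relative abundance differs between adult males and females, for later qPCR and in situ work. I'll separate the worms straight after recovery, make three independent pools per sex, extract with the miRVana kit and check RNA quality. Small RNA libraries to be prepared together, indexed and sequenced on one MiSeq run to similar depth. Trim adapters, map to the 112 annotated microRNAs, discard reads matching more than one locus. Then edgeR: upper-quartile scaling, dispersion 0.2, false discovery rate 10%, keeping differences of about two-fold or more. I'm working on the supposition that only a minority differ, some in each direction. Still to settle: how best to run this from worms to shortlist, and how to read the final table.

My first question is whether scaling could manufacture sex differences. A few abundant microRNAs can dominate a library, but upper-quartile scaling resists that. It would take a broad, one-sided shift to mislead me badly, and I expect a minority changing in both directions. Ligation bias should largely cancel, since I compare the same sequence across libraries prepared together.

Discarding multiple matches could lose identical or nearly identical paralogues. That limits coverage in both sexes without creating differences, so I'll record those as unassessed.

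What about dispersion of 0.2? That means roughly 45% variation between pools, probably cautious for pooled worms. With three per sex, my rough standard error is 0.53 log2 units for well-counted microRNAs. Two-fold changes will be borderline and three- to four-fold changes much easier to detect, which is acceptable for a shortlist.

I'll go ahead, then. I'll separate and rinse the worms promptly, freeze matched pools, and use the total-RNA miRVana protocol that retains small RNAs. After sequencing I'll remove very low-count microRNAs, confirm that pools cluster by sex and that the MA plot centres near zero, and compare edgeR's estimated dispersion with 0.2. I'll keep hits passing 10% FDR and about two-fold, prioritising good counts and consistency across pools.

I'll read the table as credible differences in relative whole-worm abundance, with up to about one in ten expected to be false and omissions not proving equality. Some will reflect female reproductive tissue, which the in situ work can locate after qPCR confirmation.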